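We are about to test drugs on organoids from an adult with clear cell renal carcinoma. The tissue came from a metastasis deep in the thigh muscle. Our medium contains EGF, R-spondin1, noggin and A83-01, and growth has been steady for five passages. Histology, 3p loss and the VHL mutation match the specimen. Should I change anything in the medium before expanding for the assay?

Organoids arise from whichever epithelial cells in a specimen can grow in the medium. When tissue is cut from a kidney, these can include normal tubular cells, which benefit from R-spondin1 and A83-01 and may outgrow the cancer. In that setting, you would omit both, keep EGF, and confirm the choice by withdrawing factors from tumour and normal cultures in parallel.

Your specimen came from skeletal muscle, which contains no normal kidney epithelium and has no epithelium of its own. There is no such competitor for those supplements to favour, so carry on with your present medium. Reformulating it would cost time and could alter a culture that already matches its source.

Freeze an early stock, expand as usual, and seed equal amounts into replicate wells. Run each drug as a dilution series, and express viability relative to vehicle controls on the same plate. Keep the medium constant and report its composition, since supplements can influence drug responses. Repeat your routine identity check at the passage you assay.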